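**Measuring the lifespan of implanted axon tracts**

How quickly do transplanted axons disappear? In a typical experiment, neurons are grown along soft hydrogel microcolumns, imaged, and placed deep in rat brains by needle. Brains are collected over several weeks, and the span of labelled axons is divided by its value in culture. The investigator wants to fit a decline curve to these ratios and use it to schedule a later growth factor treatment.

Every length measured after implantation reflects both delivery and subsequent biology. While an open needle descends, tissue can intrude into a bore as small as 420 µm and compress the graft's contents. The curve may then suggest rapid early degeneration for which no treatment schedule would help. Retraction over a fixed plunger protects only the exit, and placing the graft at the very tip exposes it directly to the load.

The remedy is to **keep the tip sealed until it reaches the target**.

Select closely fitting tubing, such as polyurethane of 559 µm inner and 686 µm outer diameter for a 534 µm needle. About 20 mm provides a handhold for a 12 mm insertion, provided the shaft has room above for sliding. Seal one end with an electric bag sealer, leave 0.5 mm of seal, and make three axial cuts through it as vents and tear lines. Refine these in a gel phantom until the sheath withstands entry and parts easily when pulled.

Load the column with the end destined to lie deepest nearest the opening, and cover the needle with the sterile sheath. Open the dura, lower fully, and fasten the needle rigidly. Raise the sheath with forceps until the tip bursts through. Finally, withdraw both while a separate arm holds the plunger.

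Anchor the curve with a few animals euthanised at time zero. Avoid thin sections, which can damage the graft and sample only part of it. Immunolabel 2 mm slabs containing the entire trajectory, allowing about a week per antibody, then clear them for confocal or multiphoton imaging. Look beyond the shell for the distinct zones and continuous axons seen in culture.

The evidence is qualitative and confined to rats, so new sizes and materials need their own validation. This sheath enlarges the track's cross-section by roughly two thirds. Even with intact delivery, plan for perhaps half the grafts to lack full-length axons by a month.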